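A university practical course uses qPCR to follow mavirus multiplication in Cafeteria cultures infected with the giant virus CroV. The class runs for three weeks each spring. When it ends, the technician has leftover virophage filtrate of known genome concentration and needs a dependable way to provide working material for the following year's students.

Preserve the virophage in carrier cells, because frozen filtrate reportedly loses infectivity. Remove CroV with two 0.22 µm filtrations, inoculate a host lacking inducible virophages, and allow a week for integration. Clone by dilution, then cryopreserve qPCR-positive clones and unmodified host. Renew refrigerated CroV every few months.

Before class, induce a revived clone with CroV. Amplify the filtered harvest once in unmodified host, at multiplicities of 0.1 for CroV and at most 0.01 for virophage. Storage evidence is limited, so confirm recovery from one vial well before term.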